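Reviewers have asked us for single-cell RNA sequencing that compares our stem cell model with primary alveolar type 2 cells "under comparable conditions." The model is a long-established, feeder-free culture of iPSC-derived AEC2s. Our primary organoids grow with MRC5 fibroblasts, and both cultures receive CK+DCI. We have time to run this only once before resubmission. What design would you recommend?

Define comparable as the same medium, confluence and harvest day, and leave fibroblasts out of the iPSC-derived cultures. Establish primary organoids with MRC5, wait roughly two weeks, plate your model, and collect everything a week later.

Explain to reviewers that these feeders erode SFTPC expression in iPSC-derived AEC2s within seven days and induce a KRT17-positive transitional subset, making the model look less faithful. Acknowledge that support cells and culture age could contribute to any remaining differences.

This response has not been tested broadly, so verify it in spare wells by qPCR for both genes after one week of coculture.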